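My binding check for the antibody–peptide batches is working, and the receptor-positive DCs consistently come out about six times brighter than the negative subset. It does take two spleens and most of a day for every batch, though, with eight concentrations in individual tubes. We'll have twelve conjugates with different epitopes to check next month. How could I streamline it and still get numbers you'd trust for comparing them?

I'd run all twelve together in 96-well plates on one pooled cell preparation, which saves time and removes day-to-day variation.

1. Pool two or three spleens and stain about a million cells per well, checking that this gives at least 500 receptor-positive DCs. If not, use Flt3L bone marrow cultures, provided they express your receptor.
2. Use six fourfold dilutions centred on your current EC50, reaching saturation at the top. Twelve conjugates in single wells, duplicate parent curves, and isotype and secondary-only controls fit on one plate.
3. Prepare dilutions the day before, then stain for 30 minutes on ice using a multichannel pipette. Detect the antibody backbone, since peptide detection may vary with epitope, and use an Fc block your secondary won't recognise.
4. Subtract the negative subset's median fluorescence, fit the curves, and report EC50 and plateau relative to the parent. Record the negative subset's value too, since an occasional minimal epitope can bind DCs itself and subtraction would hide that. If it's well above the parent's, test whether 15 µM of that free peptide, added 15 minutes beforehand, lowers it.
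5. Repeat on a second day with fresh dilutions. I wouldn't trust EC50 differences below about twofold unless the repeats are very tight.

First, refit your old data with fewer points to check that the estimates hold. For later batches of the same conjugates, three concentrations against a frozen reference aliquot should suffice as a pass or fail test, and a receptor-transfected line would eliminate the spleens altogether.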